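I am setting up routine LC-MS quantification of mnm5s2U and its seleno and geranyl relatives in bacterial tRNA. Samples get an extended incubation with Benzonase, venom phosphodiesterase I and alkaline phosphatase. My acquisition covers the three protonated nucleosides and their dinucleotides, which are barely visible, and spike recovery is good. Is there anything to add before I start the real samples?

Yes, add m/z 458.1, 506.0 and 594.2 for the thio, seleno and geranyl compounds, respectively. Extended digestion can release each partly as an unidentified +154 Da product, which neither faint dinucleotides nor recovered spikes rule out. Evidence is limited, so scan a pilot digest from end to end with ±0.2 windows, checking isotopes, base fragments and an enzyme blank. Total each target's three forms, dividing every area by its own response factor. If substantial forms lack calibration, present the free nucleoside as a minimum or validate another digestion.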